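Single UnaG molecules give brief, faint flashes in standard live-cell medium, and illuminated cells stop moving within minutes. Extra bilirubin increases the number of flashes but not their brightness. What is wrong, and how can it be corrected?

The likeliest problem is dissolved oxygen. Blue light photo-oxidizes the bound bilirubin, ending each flash early, and generates reactive oxygen that damages cells. Extra bilirubin only speeds reloading.

1. Scavenge the oxygen. Blinking continues with longer flashes and more photons, and cells tolerate the light better. Just before imaging, add 560 µg/mL glucose oxidase and 400 µg/mL catalase to high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8, which counters the acid produced. Use a generous volume in a sealed chamber, and restore growth medium afterwards.
2. Use medium without riboflavin, phenol red or serum to reduce background and phototoxicity.
3. Return bilirubin to 0.3 to 1 µM, use TIRF or inclined illumination at about 300 W/cm² for up to 15 minutes, and leave the 405 nm laser off.

Tolerance may vary between cell types, and hypoxia can alter physiology. Compare photons per flash and motility with and without scavenger, including an unilluminated control. If scavenger alone stops movement, reduce it or try Oxyrase with lactate.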